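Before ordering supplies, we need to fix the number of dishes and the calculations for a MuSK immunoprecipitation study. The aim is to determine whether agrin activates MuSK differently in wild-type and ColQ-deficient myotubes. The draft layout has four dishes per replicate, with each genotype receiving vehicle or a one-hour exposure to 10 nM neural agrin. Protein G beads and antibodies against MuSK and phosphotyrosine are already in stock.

Each replicate will be enlarged to six dishes by adding one per genotype for surface labeling. These two will remain unstimulated, as activation can move receptor into the cell. They are needed because agrin acts only on surface MuSK, which is about 40% lower in ColQ-deficient myotube cultures although total MuSK is normal. Four dishes would yield an apparently normal phospho/total ratio and miss the substantially higher phosphorylation calculated per surface receptor.

The order will include a membrane-impermeable biotinylation reagent, streptavidin beads, and antibodies against transferrin receptor and the coreceptor LRP4.

The added dishes will be labeled intact and lysed, with an aliquot retained for total MuSK. Streptavidin-bound MuSK and LRP4 will be blotted and normalized to transferrin receptor. With wild type defined as 1, and provided totals agree, phospho/total will be divided by surface MuSK. We will interpret the quotient as an index, because phosphorylation of the surface pool is not itself assayed.

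The results table will give phospho/total, surface level and quotient for every replicate, and supplies will be ordered for the six-dish layout.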